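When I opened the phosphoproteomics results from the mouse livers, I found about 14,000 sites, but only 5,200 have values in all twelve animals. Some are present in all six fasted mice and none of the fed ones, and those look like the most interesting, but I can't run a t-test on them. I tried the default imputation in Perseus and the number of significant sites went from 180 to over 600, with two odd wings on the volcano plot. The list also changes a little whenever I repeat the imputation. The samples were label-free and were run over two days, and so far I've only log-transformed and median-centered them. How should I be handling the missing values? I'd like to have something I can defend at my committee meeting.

Analyze the on/off sites separately, and test the rest without imputation. Perseus draws random values from a narrow, low distribution, which explains the wings, the changing list, and probably many of the extra hits.

- Remove contaminants and reverse hits, and require localization probability of at least 0.75.
- Check PCA and missing counts by run day. If fasted and fed mice ran on separate days, diet and batch are inseparable, and you need a balanced rerun.
- For sites seen in at least four mice per group, use limma with trend=TRUE, day as a covariate, and 5% FDR.
- Report sites seen in at least five mice of one group and at most one of the other as detection differences. Six versus zero gives p = 0.002 by Fisher's exact test, but may not survive correction, so call them candidates.

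Rank those candidates by intensity, since losing a strong signal is more convincing. Inspect the best in the raw chromatograms, check whether total protein changes, and confirm a few by targeted MS or blot.

If you prefer a single model, proDA accounts for intensity-dependent missingness without imputing. For your committee, show the unimputed volcano, an on/off heatmap with missing values in gray, and which hits hold across methods. Lower S6 phosphorylation in fasted livers makes a useful positive control.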